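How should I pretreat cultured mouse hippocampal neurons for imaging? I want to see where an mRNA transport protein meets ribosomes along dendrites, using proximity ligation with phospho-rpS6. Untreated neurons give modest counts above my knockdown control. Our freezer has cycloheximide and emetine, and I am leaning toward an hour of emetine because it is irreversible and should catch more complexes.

Start with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix straight away. Irreversibly stopping a ribosome does not secure its partners. Emetine, like an hour of cycloheximide at 200 µg/ml, can cost you dots and induce eIF2α phosphorylation, a sign of arrested initiation. Even mild treatment should only roughly match untreated counts. This guidance rests on one protein in HeLa cells, so check your neurons against vehicle. Background-subtracted counts and the ratio of phosphorylated to total eIF2α should both match. Otherwise, use less drug, less time or no drug.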